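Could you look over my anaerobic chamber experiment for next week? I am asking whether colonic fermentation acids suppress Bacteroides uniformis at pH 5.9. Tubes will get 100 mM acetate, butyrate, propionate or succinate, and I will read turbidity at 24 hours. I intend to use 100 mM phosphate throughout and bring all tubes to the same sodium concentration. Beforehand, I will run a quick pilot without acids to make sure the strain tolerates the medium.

Put the acids into that pilot. Phosphate can pass an acid-free test yet intensify, or flip, an acid's effect.

Grow three independent cultures with each acid and with none, across 0, 10, 50 and 100 mM phosphate. Compare blank-corrected acid-to-control ratios between levels, recording final pH. Replace the sodium top-up, which raises ionic strength without matching it, with separate salt controls. Adopt the weakest buffer holding pH within 0.2–0.3 units if neighboring levels agree, and otherwise report each level. Evidence is limited, so don't assume 50 mM is safe.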